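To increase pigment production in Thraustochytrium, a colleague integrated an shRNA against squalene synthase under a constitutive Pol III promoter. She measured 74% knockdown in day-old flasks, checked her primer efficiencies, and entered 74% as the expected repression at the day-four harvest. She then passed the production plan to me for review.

The harvest figure is unsupported. In the related Schizochytrium, silencing wanes within a culture despite steady promoters, perhaps for lack of an amplifying RNA-dependent RNA polymerase (RdRP). Check whether this strain has one, and plan for weaker repression if it does not. Schizochytrium's tentative 20-point discount, inferred from what added RdRP restores, should not be borrowed for another species. Instead, sample three independent transformants and the parent at 24, 60 and 96 h. At each age, calculate knockdown as one minus the transformant-to-parent ratio of normalised transcript, and enter the final value.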